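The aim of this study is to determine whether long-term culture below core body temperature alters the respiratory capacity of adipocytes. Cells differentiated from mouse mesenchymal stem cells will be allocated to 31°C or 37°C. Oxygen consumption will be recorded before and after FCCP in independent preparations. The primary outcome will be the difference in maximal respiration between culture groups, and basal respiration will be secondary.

Respiration rates are generated by cells with a given culture history, working at whatever temperature the instrument holds. For these cells, adaptation raises basal respiration about 2.5-fold at either assay temperature, whereas the higher maximum seen at 31°C is absent at 37°C. A warm assay alone could therefore produce a false conclusion of unchanged capacity.

Both groups will accordingly be assayed together at 31°C and at 37°C. Because this behaviour may not carry over to every medium or adaptation period, the two runs will also serve as a check on our conditions. FCCP will be titrated per group and temperature, and rates after rotenone and antimycin will be subtracted.

We will estimate adapted minus control separately for each assay temperature, without pooling. Interpretation will allow for acute cooling, which depresses control respiration and could increase the difference at 31°C.

Should titration recover the difference at 37°C, we will revise the dose. Should the temperatures agree, later work will use one. Should only 31°C show it, we will retain both and report each maximum with its assay temperature.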